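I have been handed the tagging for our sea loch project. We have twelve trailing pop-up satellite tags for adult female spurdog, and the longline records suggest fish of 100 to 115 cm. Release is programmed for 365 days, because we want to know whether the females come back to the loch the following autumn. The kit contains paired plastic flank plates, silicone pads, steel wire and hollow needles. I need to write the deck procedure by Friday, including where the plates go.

My first thought was the muscle by the rear of the first dorsal fin, well away from the spine. But that muscle is thin, and wires creep through it, presumably pulled by the tag. I could lose most of the tags at six or seven months, long before any autumn return.

So the front wire needs to sit in cartilage. I'll put a padded plate on each flank, with the front holes over the base of the first dorsal spine. The front needle goes straight across through the cartilage where the spine starts, which should feel firmer than muscle. The rear needle runs parallel through muscle, one hole spacing behind. Then I'll draw the wires through and secure the plates, leaving just enough harness for the tag to clear the fin.

I must miss both the hard spine and the vertebral column. There is no established depth, so I'll dissect a carcass of matching size first.

The evidence for this placement is limited, so I'll examine whatever we recover. An early tag still carrying its plates and harness would suggest that the wires pulled out.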